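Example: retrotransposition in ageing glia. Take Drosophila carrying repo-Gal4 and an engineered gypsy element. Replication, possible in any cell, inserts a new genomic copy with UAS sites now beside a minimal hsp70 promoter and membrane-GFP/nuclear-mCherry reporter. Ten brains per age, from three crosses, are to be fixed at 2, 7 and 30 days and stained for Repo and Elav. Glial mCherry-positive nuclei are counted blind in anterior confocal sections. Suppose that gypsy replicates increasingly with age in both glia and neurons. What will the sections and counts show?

Your reporter needs two things in the same cell: a replicated copy that places UAS beside the promoter, and Gal4 to activate it. Replication can happen anywhere, but repo-Gal4 supplies Gal4 only in glia. Neurons will therefore accumulate rearranged copies without lighting up. Leak from the minimal hsp70 promoter would have to approach Gal4-driven levels to change that, which is unlikely.

You might see green membranes around Elav-positive cell bodies and mistake these for labelled neurons, because cortex glia wrap them closely. Scoring nuclear mCherry against Repo in confocal sections resolves that. Death of labelled glia could also trim the late counts, but it would have to keep pace with new labelling to erase the trend, and nothing here suggests that.

You should see few labelled glia at 2 days, more at 7 and the most at 30, with mCherry in Repo-positive nuclei and GFP outlining their processes. Elav-positive nuclei should remain essentially unlabelled at every age. The counts will correctly show surviving glia that have accumulated at least one event, while the dark neurons tell you nothing about neuronal replication. To see that increase, you would need a neuronal driver such as nSyb-Gal4.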